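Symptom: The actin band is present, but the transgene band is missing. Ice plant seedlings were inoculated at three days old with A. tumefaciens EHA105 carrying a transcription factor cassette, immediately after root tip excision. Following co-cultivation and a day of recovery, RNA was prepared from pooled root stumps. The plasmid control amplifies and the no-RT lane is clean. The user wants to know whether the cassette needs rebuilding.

Calling the cassette faulty would blame it for silence in an organ where even a working GUS reporter goes undetected. EHA105 expression in these seedlings is concentrated in cotyledons, regardless of the root wound.

Remedy: Repeat the infection, retaining the excision because it improves the transformation rate. After one day of recovery, cut, blot and immediately freeze cotyledons only, then repeat the RT-PCR. This guidance rests on limited staining evidence, so also stain whole seedlings given intron-containing GUS. Investigate the cassette if their cotyledons turn blue while your cotyledon cDNA remains negative.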